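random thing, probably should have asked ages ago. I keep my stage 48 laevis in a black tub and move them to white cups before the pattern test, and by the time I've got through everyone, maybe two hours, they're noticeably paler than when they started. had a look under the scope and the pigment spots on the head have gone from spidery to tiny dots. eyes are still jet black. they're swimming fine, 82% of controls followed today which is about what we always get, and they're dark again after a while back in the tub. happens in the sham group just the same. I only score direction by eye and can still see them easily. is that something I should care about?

No, that's normal background adaptation, and you can carry on as you are. On a dark background the pituitary releases alpha-MSH, which spreads pigment through the skin melanophores and makes them look spidery. On white, that signal drops and the pigment gathers into the middle of each cell, giving you the dots. A couple of hours is a typical timescale, and the eyes stay black because their pigment doesn't take part in that response.

Nothing suggests it's affecting your test. Controls are following at their usual rate, the shams pale in the same way, and you can still see everyone well enough to score them. If you don't already, mix the groups through the session so that none always waits longest, which is sensible for any two-hour run.

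It would only become a nuisance if you moved to automated tracking, where pale animals are easier to lose, or wanted to compare pigmentation in photos. In either case, just give everyone the same time in the cups.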